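Dear Mira,

A hasty reader of a pollution budget takes a large garbage-burning share to mean that much garbage is burned. But omitting gas combustion from the source list can enlarge that share, probably because garbage inherits chemical markers that gas supplied. The fit hardly changes. Any estimate can depend in this way on which competitors were admitted.

That brings me to your plan.

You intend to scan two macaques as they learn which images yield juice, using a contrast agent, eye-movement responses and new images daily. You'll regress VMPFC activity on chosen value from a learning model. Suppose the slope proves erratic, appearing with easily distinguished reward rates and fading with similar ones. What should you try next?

Before adding sessions, examine your own source list. Value is its only entry, so it stands where garbage burning stood, and the animal's certainty may be the missing gas. In human VMPFC, confidence can masquerade as chosen value. If that holds in macaques, which I only suspect, your slope would be inflated wherever the two rise together, and you might mistake their changing overlap for unstable value coding.

Measure confidence on every trial. Monkeys can't give verbal ratings, so train a wager between choice and outcome, and check that it predicts accuracy and isn't merely reward expectation. Z-score wager and chosen value within animal and run, fit both in one GLM without orthogonalisation, and compare their coefficients. A separate value signal should survive that competition.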